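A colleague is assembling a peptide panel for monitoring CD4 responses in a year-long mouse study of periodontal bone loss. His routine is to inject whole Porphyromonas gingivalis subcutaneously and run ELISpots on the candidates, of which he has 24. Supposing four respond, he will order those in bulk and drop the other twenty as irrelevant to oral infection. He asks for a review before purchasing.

The panel could omit a response he wants to monitor. An epitope that draws T cells during oral P. gingivalis colonization can score negative after subcutaneous bacterial priming. Only one example, uncontrolled for priming, underlies this, yet his blanks do not justify dropping twenty peptides. He should hold the order and immunize with all 24 in adjuvanted pools to expand the rare cells. He should then recall separately with peptides and with killed bacteria, which test natural processing, narrow the positive pools to single peptides, and buy those that pass both recalls.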